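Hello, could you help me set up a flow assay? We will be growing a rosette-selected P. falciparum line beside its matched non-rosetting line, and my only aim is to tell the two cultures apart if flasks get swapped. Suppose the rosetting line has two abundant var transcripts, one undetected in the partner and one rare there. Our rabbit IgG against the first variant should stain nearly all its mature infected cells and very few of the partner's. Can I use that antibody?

Yes, provided it gives the staining difference you expect.

A profile like yours needs more work when the aim is to name the adhesin. A variant detected only in rosetting parasites can stain nearly every mature infected cell while a different one, weakly transcribed in the partner, mediates rosetting. That is known from one culture-adapted line, and it is why assigning an adhesin takes erythrocyte-binding and rosette-disruption assays. You only want to tell two flasks apart. An antibody that distinguishes them does that job whether or not its target binds erythrocytes.

Here is the plan.

1. Start with cultures of known identity, and sample both when they contain mature infected cells. Matching stages matters because young rings do not yet display PfEMP1.

2. Stain live cells from both lines with the same concentration of your IgG, followed by a fluorescent secondary antibody. Include a DNA stain to identify infected cells.

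3. Run non-immune rabbit IgG on each line at the matching concentration, and use it to set the background.

4. Gate on mature infected cells and record the percentage positive, using the same settings for both cultures.

5. Confirm that the known rosetting culture is mostly positive and its partner mostly negative. This difference is the validation your purpose requires.

6. Run any doubtful flask alongside those references, and identify it by the pattern it matches. Since var expression can switch during culture, make sure the references still separate each time.

7. Describe the antibody in your records as a marker for this culture, without calling its target the rosetting ligand.

You do not need to express the second variant or run functional assays for this purpose. Once the reference cultures separate clearly, adopt the antibody as your routine identity check.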